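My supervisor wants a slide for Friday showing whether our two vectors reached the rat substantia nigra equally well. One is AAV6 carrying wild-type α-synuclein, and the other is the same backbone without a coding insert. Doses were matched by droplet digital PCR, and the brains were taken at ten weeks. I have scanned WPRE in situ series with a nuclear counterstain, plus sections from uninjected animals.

What would equal delivery look like here? The synuclein transcript should fill cells, while the null should leave weaker, scattered puncta, likely because untranslated RNA is exported poorly or lost quickly. I am tempted to think dying neurons would offset that, but the coding vector can remain darker after losing about half the dopamine neurons, even against a larger null dose. A density bar chart could wrongly suggest that we shortchanged the controls.

The slide should show maps instead. I will tune detection against the uninjected sections until individual puncta register, enclose the labeled cells at each level, and plot enclosed nigral area over total nigral area. Positive pixels will not do, since filled cells contribute more. I will flag rats for absent or misplaced labeling, without a common intensity cutoff.

Support for this expectation is slim, so I will add close-ups to check the patterns in our tissue. Similar maps would let me claim similar spread. To claim equal amounts, we would need vector DNA from animals collected before degeneration.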